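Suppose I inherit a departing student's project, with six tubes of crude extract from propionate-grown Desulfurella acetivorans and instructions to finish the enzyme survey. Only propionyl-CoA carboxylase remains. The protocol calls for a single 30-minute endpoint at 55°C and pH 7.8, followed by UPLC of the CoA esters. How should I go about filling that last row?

I should shorten the incubation and check that added methylmalonyl-CoA survives before believing any small number. UPLC of CoA esters overlooks free methylmalonate, and this organism's extract can produce that acid, labeled from [¹³C]bicarbonate, even when thioester is hard to find. There isn't much evidence, and feeble activity could explain it as well as hydrolysis could.

One tube should cover the check. I'll set up two mixes without propionyl-CoA, only one containing extract, and spike each to roughly 0.1 mM. Aliquots go from 55°C into a cold quench at 0, 1, 5 and 10 minutes. Then I'll read the remaining spike, succinyl-CoA and free CoA. If both mixes lose it equally, the breakdown is chemical. If extract matters, I need to see what forms.

Mostly succinyl-CoA or succinate would send me after those compounds. Hydrolysis, or a stable spike with too faint an assay signal, would make labeled methylmalonate by GC-MS my first thing to try, with no guarantee of improvement. I'll enter a direct rate only with good recovery and linearity in time and protein.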